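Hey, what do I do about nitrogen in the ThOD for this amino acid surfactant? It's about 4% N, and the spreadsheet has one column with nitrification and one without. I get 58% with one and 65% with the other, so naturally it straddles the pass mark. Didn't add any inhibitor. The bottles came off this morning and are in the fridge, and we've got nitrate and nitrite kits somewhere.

Measure nitrate and nitrite and correct for the nitrification that actually happened. The two columns only represent none or all, and without inhibitor you could be anywhere between.

1. Filter samples from each test bottle and the blanks at 0.45 µm and run both kits today, since nitrite doesn't keep well. Freeze spare filtrate.
2. Check the kits' expiry dates and spike one sample to check recovery. Nitrite interferes with some nitrate kits, so read the insert.
3. Express both as mg N/L and subtract the blank values. If the kits report the ions, multiply nitrate by 0.226 and nitrite by 0.304.
4. Calculate the oxygen used for nitrification as 4.57 times nitrate-N plus 3.43 times nitrite-N.
5. Subtract that from your blank-corrected oxygen uptake in mg/L, then divide by the ThOD without nitrification for your dose.

If there's no excess over the blanks, the 65% stands. On your figures, you drop below 60% once roughly 40% of the surfactant's nitrogen has become nitrate. Use the blanks from this run, because ammonium in the medium can nitrify too.

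If the kits can't resolve the difference, send filtrate for ion chromatography. Should it remain borderline, don't claim a pass yet. Repeat with a CO2 method such as OECD 301B or 310, which avoids the oxygen correction.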